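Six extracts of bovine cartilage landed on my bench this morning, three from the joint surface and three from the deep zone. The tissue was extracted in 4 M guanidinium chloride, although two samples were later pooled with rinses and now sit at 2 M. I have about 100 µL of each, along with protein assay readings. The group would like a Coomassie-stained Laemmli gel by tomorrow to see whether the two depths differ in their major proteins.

The essential move is to interrupt the run once the sample has entered the gel, flush the wells, and change the running buffer. Guanidinium precipitates dodecyl sulfate and upsets stacking, so an uninterrupted run would leave both the deposit and the excess salt in place. Enough SDS-coated protein seems to enter early, however, that I should get readable lanes without cleaning up these extracts.

Here is my order of work.

1. I will set all six to 3 M so that adjacent lanes behave alike. A volume V at molarity C needs V(C/3 − 1) of water if it is too strong, or V(3 − C)/5 of 8 M guanidinium chloride if it is too weak. For 30 µL portions, that means 10 µL of water for the 4 M extracts and 6 µL of stock for the 2 M ones. I will match protein loads using the diluted concentrations.
2. I will mix 20 µL of each with 5 µL of 5× Laemmli buffer, boil, and load straight away. The mixture will contain 2.4 M guanidinium.
3. I will hold the gel at 80 V until I see both precipitate in the wells and dye inside the stacking gel. Rinsing before then could wash my sample away.
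4. With the power off, I will flush every well and refill the gel compartment with fresh running buffer.
5. I will complete the run as usual and stain.

I am looking for lanes of equal width with distinct bands from top to bottom. Distortion would send me back to my salt calculations and a smaller loading volume. Faintness would mean checking the protein input and flushing a little later. Ethanol precipitation is my reserve for persistent trouble or overly dilute extracts.

Support for this procedure is limited, and recovery is unmeasured. Since cartilage is new to me, I will also run a known protein mixture with and without guanidinium, several lanes apart, to expose losses or shifted bands.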